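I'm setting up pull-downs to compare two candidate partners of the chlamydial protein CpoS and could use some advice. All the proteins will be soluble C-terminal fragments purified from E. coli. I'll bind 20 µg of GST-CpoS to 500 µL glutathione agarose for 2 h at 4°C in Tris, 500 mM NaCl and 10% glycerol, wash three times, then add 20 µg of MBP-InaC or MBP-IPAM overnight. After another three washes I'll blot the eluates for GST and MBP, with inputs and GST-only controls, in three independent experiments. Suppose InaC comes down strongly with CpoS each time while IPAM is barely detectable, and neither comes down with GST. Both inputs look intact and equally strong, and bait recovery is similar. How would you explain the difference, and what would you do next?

The most likely explanation is that the CpoS fragment binds the InaC fragment directly, and binds it considerably more stably than it binds the IPAM fragment under these conditions. I would next measure the affinities and map the InaC binding site.

The proteins are purified, so no other chlamydial or host protein is available to bridge them. The empty GST controls argue against sticking to GST or agarose, and IPAM carries the same MBP tag, so the tag is unlikely to explain InaC recovery. Intact, equal inputs and similar bait recovery exclude degradation and uneven loading as reasonable explanations. You are using far more resin than 20 µg of bait needs, which could raise background, but both preys meet the same amount and the controls show that it hasn't.

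A washed pull-down in 500 mM NaCl favours complexes that tolerate salt and dissociate slowly. The faint IPAM band therefore fits a weak or short-lived interaction, and it doesn't exclude contact through regions missing from the fragments.

For the follow-up, titrate each partner against CpoS by biolayer interferometry or isothermal titration calorimetry at about 150 mM NaCl, which will put a number on the preference. Then use truncations or coiled-coil substitutions to find a CpoS variant that loses InaC binding, and compare it with wild type by co-immunoprecipitation from infected cells to see whether the same interface operates at the inclusion membrane.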